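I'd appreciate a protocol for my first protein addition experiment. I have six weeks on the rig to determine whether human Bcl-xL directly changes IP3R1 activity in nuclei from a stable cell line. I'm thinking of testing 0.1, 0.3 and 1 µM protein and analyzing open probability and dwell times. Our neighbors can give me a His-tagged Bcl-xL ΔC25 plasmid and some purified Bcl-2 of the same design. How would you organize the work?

Accept both gifts, but clone full-length Bcl-xL, residues 1–233, as your main reagent. ΔC25 removes the membrane anchor, and that protein has no detectable effect even at your top dose. Full-length protein inhibits at 1 µM and more weakly at your two lower doses. The shared design is deceptive because purified Bcl-2 inhibits without its anchor. A folding check won't help either, as ΔC25 is folded and stable.

Make both Bcl-xL forms in E. coli, using an N-terminal His6 tag and a nickel column. Send the long one for intact mass analysis, or run isoelectric focusing. The soluble product sometimes comes out clipped, reportedly after residue 218, and you won't see that from the tag or a standard gel. Should it happen, turn first to inclusion bodies or the nanodisc-inserted fraction from cell-free synthesis. You will get complete protein, though you would still have to find out whether it acts on the channel.

Before spending rig time, run 8–500 nM Bcl-xL against dye-filled liposomes with 100 nM Bax and 20 nM cBid. Set release without Bcl-xL to 100%. Good full-length protein should bring it to about half near 20 nM. Expect nothing from ΔC25 in that range, although it inhibits at 5–10 µM.

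On the rig, interleave vehicle and matching doses of the two forms, with your neighbors' purified Bcl-2 as the positive control. Work in 200 nM Ca²⁺ and 5 mM ATP, at both 1 µM and 100 nM IP3. Expect inhibition at both, but watch the threshold condition for sensitization, because conflicting reports of that remain unsettled. Avoid 10 µM IP3, where inhibition is lost.

If the forms perform equally, you can use ΔC25 under those conditions. If both fail, check the liposome data, IP3 dose and Bcl-2 response before concluding anything. If only full-length protein inhibits, test more ΔC25 before calling it inactive, since its effect at higher doses is an open question, and do your gating analysis with full-length protein.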